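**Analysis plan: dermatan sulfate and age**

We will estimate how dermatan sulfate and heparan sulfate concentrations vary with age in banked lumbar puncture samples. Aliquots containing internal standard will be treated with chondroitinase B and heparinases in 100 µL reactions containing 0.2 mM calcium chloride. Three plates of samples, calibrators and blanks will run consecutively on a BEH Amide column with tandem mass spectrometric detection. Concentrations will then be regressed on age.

The obvious workup is simply to heat and filter. However, both leave calcium behind, and the column may quickly lose isomer separation, inflating later results. To protect it, every finished digest will receive 5.3 µL of 50 mM EDTA, giving an excess at 2.5 mM, before 10 minutes at 95 °C. We will filter through 30 kDa regenerated cellulose, since polyethersulfone and polypropylene plates can leach PEG-like polymers. Because the evidence comes from a single laboratory and calcium's role is unproven, we will monitor resolution with repeated pooled controls.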